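Splitting an essential gene between two plasmids lets yeast geneticists ask how a protein works in pieces. When the halves overlap and the strain grows poorly, however, intact protein can return overnight without plasmid selection. Cells that have rebuilt the gene probably outbreed the others, making the defect look mild.

More generally, an engineered state that slows reproduction tends to become rarer as a culture expands.

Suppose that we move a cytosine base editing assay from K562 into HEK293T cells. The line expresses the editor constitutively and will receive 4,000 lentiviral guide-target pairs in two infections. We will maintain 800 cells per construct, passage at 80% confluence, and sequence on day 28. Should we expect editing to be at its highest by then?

This culture also expands for many generations in a state that may be costly, giving less burdened cells an opening. Active editor corresponds to the split gene, and cells with little activity to the repaired yeast. Their spread would lower the edited fraction and make good guides look mediocre. In K562, editing and replicate agreement can fall from about three weeks despite ample coverage, possibly through toxicity. For HEK293T, that is a suspicion to test.

The yeast are protected by selecting for their plasmids, but a resistance marker need not guarantee an active editor, so rely on timing. Plan provisionally for days 10, 14 and 17, and also collect days 3, 6, 21 and 28. A decline, if present, should appear in mean editing at protospacer positions 4–8. Pool each replicate's reads across consecutive days with near-maximal editing and good agreement, including day 28 only if both hold up.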